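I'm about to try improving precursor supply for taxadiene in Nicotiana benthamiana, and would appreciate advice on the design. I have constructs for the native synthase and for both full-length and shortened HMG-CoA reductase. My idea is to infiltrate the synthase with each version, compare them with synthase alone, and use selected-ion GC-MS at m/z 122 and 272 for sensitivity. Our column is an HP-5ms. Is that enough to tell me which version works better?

Add two treatments, each reductase with no synthase, and keep an empty-vector group too. Both versions raise a compound of the plant's own, and the truncated one can raise it roughly ten times more. It emerges around 0.1 minute before taxadiene and gives both your ions, plus 257 and 107. Your design could therefore declare the truncated enzyme the winner even if neither helps.

Begin with scans from m/z 30 to 300, because monitoring two ions discards the evidence you need. Plot 218, 203, 175 and 147 beside them. If these rise early in the peak and also appear with reductase alone, you are seeing the host compound. Combine a reductase-only extract with a synthase-only extract, and tune the oven or change columns until they separate. Rank the constructs using only the peak that matches a taxadiene reference and disappears without synthase. Subtracting the control is unsafe, as the synthase may change that background.

For a likelier gain, try DXS with geranylgeranyl diphosphate synthase, which feed your enzyme in the plastid.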